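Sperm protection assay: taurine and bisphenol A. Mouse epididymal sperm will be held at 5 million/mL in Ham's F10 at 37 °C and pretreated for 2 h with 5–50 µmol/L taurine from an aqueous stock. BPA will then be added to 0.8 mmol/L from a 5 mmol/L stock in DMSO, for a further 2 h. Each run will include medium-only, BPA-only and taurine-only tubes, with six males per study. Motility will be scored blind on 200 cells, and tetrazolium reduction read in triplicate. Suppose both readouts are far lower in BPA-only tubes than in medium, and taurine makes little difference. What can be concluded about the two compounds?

Reaching 0.8 mmol/L BPA from a 5 mmol/L stock requires 160 µL of stock per millilitre, so every BPA tube contains 16% DMSO, roughly 2.2 mol/L. Neither the medium-only nor the taurine-only tubes contain any.

Sperm assays normally keep DMSO at roughly 0.1–1%. At 16%, addition causes severe osmotic shock, and two hours at 37 °C allows extensive membrane and mitochondrial damage. The solvent alone would be expected to depress both motility and tetrazolium reduction heavily, so agreement between the readouts does not implicate BPA. The added volume also dilutes the sperm by 16%, which lowers the tetrazolium signal if unmatched, but cannot explain a large fall or a change in percentage motility.

BPA at 0.8 mmol/L may well be toxic itself, but its contribution cannot be separated here. Likewise, micromolar taurine could hardly counter injury from molar solvent, so any protection against BPA could be hidden.

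The result would show only that BPA plus 16% DMSO damages sperm and that taurine does not rescue them from that mixture. It would establish neither BPA toxicity nor a lack of protection by taurine. The experiment should be repeated with a much stronger stock, such as 800 mmol/L to give 0.1% DMSO, with the same solvent concentration in all comparison groups and a vehicle-only control. Because 0.8 mmol/L approaches BPA's aqueous solubility, the medium should be checked for precipitate, and protection should be tested at a BPA dose causing only partial impairment.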